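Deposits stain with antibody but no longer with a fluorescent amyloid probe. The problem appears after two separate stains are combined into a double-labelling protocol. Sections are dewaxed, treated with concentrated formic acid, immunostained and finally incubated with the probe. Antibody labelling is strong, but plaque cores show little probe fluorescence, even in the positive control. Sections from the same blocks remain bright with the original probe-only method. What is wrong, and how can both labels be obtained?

The formic acid is almost certainly responsible. It exposes epitopes by disrupting the beta-sheet packing that amyloid probes bind, so antibody labelling improves while probe fluorescence disappears. Washing won't reverse this, so start with fresh sections.

Replace the acid with heat retrieval, such as 10 mM citrate at pH 6 for 20 minutes at about 95 °C. Cool, immunostain, then apply the probe as in the original method and use an aqueous mountant. Choose a far-red secondary to limit spectral overlap, and avoid DAB, which can mask fluorescence.

To confirm the cause, stain positive control sections with probe alone after no retrieval, formic acid or citrate, and take a fourth through the full citrate double stain. Only the acid-treated section should be dim. If the double stain also fades, the antibody or another staining step is interfering, so try applying the probe after retrieval but before the antibody. Applying it before formic acid won't help, because its binding sites are still destroyed.

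If citrate leaves the antibody weak, incubate overnight at 4 °C, try another clone, or titrate a much shorter acid exposure, starting at 10 to 30 seconds. Expect fewer diffuse deposits with gentler retrieval. Where full acid treatment is essential, image the probe first, then treat, immunostain and align the two images, or use adjacent sections if regional comparisons are enough.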